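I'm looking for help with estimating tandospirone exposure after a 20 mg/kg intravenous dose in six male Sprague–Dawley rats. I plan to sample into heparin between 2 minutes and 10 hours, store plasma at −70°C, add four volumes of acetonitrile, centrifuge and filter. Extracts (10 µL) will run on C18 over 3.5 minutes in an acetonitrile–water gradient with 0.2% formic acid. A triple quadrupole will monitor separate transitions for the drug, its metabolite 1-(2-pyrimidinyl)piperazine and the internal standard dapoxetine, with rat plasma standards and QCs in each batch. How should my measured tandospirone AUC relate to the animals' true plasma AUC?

Let's follow what survives the acetonitrile. We still have salts and phospholipids, so could they masquerade as drug? An interferent would need to match its retention time, precursor mass and fragment mass, and be substantial beside the high concentrations that dominate AUC after 20 mg/kg intravenously. That is unlikely. Tandospirone, its metabolite and dapoxetine also have well-separated precursors, near m/z 384, 165 and 306.

Those leftovers could still suppress ionisation, and dapoxetine may not track tandospirone perfectly. But our standards are in rat plasma and go through the same preparation, so average suppression and extraction losses are built into the calibration. We are left with differences between animals, probably modest.

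We also miss the first two minutes. With a distribution half-life of, say, ten minutes, that interval holds roughly 13% of the fast phase's area and less of the total, and back-extrapolation recovers most of it.

So we should expect the measured AUC to match the true plasma AUC within ordinary bioanalytical error, roughly 10–15%, without important systematic bias. We can proceed as planned, extrapolating to time zero and diluting any early samples above the calibration range with blank plasma.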